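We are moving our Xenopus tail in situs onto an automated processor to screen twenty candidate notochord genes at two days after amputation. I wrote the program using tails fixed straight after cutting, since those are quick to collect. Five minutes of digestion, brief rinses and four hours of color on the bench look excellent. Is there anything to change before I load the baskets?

Yes, tune the program on two-day stumps. Your test tails had open notochords, but the screening samples have healed over, so expressed genes could score negative. Program 15 minutes of proteinase K and 10 minutes per wash in PBS with 0.2% Tween, then develop for around 24 hours in BM Purple with levamisole, even if fresh controls saturate. Evidence for these settings is slim, so first run one basket of healed tails with a known notochord probe and another with its sense control. Proceed when the sealed notochord stains specifically and the blastema survives.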